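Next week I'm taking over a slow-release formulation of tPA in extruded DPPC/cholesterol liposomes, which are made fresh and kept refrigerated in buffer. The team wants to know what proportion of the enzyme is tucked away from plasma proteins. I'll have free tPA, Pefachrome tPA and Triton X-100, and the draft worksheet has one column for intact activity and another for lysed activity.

I should add PAI-1 to the design, testing it on both intact and lysed samples. In freeze-dried echogenic liposomes, tPA hidden from this inhibitor can still cleave small substrates, making subtraction undercount it. That isn't established for never-dried vesicles, and lysis results vary across labs, so ours need their own test.

My four rates will be untreated (A), twofold molar excess PAI-1 (B), 0.5% Triton (C), and Triton then PAI-1 (D). I'll use 3–5 µM tPA, wait five minutes per reagent, and dilute before reading. A parallel free tPA set will confirm inhibition, and dividing my C by its C/A will correct for detergent. A high D means fixing lysis or inhibition first.

If corrected C is close to A, I'll report **100 × B/A**, with 100 × D/C as background. If it's clearly higher and B exceeds D, I'll start with 100 × [1 − (A − B)/corrected C], marked as unvalidated. If it's higher but B is negligible, I'll keep the worksheet's subtraction, using corrected C.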